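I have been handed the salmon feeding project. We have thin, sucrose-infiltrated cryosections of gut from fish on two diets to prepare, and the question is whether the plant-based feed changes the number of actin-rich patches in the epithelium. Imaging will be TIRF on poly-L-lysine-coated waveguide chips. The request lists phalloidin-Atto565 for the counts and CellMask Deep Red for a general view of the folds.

If I combine those stains on a chip, I should expect dense bright deposits that I could count as patches. Phalloidin alone does not leave them, and swapping Atto dyes won't help, since the pairing is responsible. I'll put neighboring sections on different chips, one per stain, match them by nuclei and count only on the phalloidin chip. The evidence is thin, so I'll check its bare surface for spots. CellMask also coats the waveguide, so before recording the folds I'll bleach through it until the background stops falling.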